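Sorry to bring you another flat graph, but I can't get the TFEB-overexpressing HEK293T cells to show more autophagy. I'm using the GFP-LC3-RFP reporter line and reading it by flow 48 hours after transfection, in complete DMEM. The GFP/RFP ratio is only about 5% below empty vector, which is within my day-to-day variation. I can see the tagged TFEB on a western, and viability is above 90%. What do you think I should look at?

First check whether you are measuring the cells that actually received TFEB. A western can look strong when only a fraction express it, and a 20% drop in a quarter of the cells gives just the 5% you see. Add a BFP or far-red marker, ideally on the same plasmid, and compare the median per-cell GFP/RFP ratio across negative, low and high expressers. Do the same with marker-only vector. The negative cells provide a control within each well, which removes much of the daily variation.

The next likeliest problem is that TFEB is mostly inactive. In complete DMEM, mTORC1 phosphorylates it and holds it in the cytoplasm. Staining for the tag is the quickest way to distinguish these possibilities, since it shows both the fraction transfected and whether the protein is nuclear. If it is cytoplasmic, use TFEB S211A or S142A/S211A. Confirm activity by qPCR for targets such as GPNMB, RRAGD, CTSD and SQSTM1. Also check that your tag isn't fluorescent in either reporter channel, because TFEB-GFP would mask a fall in the ratio.

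In the same experiment, test the reporter with 250 nM Torin1 for 6 hours and overnight, with and without 100 nM bafilomycin A1 at the shorter time. Torin1 should clearly lower the ratio, and bafilomycin should prevent that. If it doesn't respond, check compensation and detector saturation, then try an earlier passage or another clone. The GFP-LC3-RFP-LC3ΔG version can recombine between its two LC3 sequences, leaving a fluorescent but unresponsive line. Keep cells below about 80% confluence and refresh the medium the day before reading, so that controls aren't already starving.

If TFEB is nuclear, its targets rise and Torin1 works, the effect on basal flux may simply be small in these cells. Try 72 hours or a two to four hour EBSS challenge, where extra capacity may show, and cross-check with LC3-II blots with and without bafilomycin. An inducible TFEB line is the fallback for uniform expression.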